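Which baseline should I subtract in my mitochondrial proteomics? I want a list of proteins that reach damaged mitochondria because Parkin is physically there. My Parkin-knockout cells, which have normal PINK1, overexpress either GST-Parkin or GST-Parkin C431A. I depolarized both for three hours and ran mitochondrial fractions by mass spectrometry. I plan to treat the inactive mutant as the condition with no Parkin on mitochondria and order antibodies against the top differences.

Hold the antibody order, because your baseline probably has Parkin on its mitochondria. C431A is recruited poorly with GFP or HA, since it cannot lay down the ubiquitin that PINK1 turns into extra docking sites. GST dimerizes, however, and lets the mutant accumulate on the little phospho-ubiquitin available. Proteins that simply accompany Parkin could cancel in your subtraction, leaving a list weighted toward effects of catalysis.

Stain for wild type and C431A with both GST and HA tags, after three hours of depolarization or vehicle. Include GST-Parkin C431A/A320R, whose defective phospho-ubiquitin binding should abolish recruitment. Score mitochondrial overlap in over 100 cells per condition in each of three experiments. This check matters because the effect is known from overexpression in just one cell line.

If the pattern holds, use the double mutant as your cytosolic baseline. Compare GST-C431A against it to find proteins that follow Parkin's presence, and wild type against GST-C431A for those that follow its activity, allowing for differences in how much Parkin is recruited.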